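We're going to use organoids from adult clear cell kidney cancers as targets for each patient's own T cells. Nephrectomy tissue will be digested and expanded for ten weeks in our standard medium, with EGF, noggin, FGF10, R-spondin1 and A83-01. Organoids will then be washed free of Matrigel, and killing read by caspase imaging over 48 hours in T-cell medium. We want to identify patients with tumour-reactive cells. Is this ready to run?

People usually ask whether T cells can get through the matrix, but you're removing it. I'd look earlier, at the long expansion of a mixed tissue in an all-purpose recipe.

Such a recipe feeds bystanders as well as the cells you want. If some ingredients help only the bystanders, the culture can change identity while appearing to thrive.

Your digest can carry normal kidney epithelium, which lacks the tumour's mutant antigens. Should it take over, good tumour-reactive T cells would have little to recognise. Killing would read too low, and you'd label responsive patients as negative.

So change the expansion medium first. Adult renal carcinoma organoids form without R-spondin1 and A83-01, even though they rarely have mutations in those pathways, while normal kidney grows less well when either is missing. Nobody knows why. Leave both out from the day of plating, and drop the unnecessary noggin and FGF10. Keep EGF, starting at 50 ng/mL, because nearly all these tumours need it, VHL loss notwithstanding.

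How much protection this gives in a mixed culture hasn't been measured. With your first few patients, withdraw each factor singly from tumour and adjacent kidney, and compare two-week counts with those in full medium. A selective omission should lower only the normal count. Then follow 3p loss and any VHL mutation through the expansion, and hold back from the killing assay any culture whose mutant allele fraction is sliding.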